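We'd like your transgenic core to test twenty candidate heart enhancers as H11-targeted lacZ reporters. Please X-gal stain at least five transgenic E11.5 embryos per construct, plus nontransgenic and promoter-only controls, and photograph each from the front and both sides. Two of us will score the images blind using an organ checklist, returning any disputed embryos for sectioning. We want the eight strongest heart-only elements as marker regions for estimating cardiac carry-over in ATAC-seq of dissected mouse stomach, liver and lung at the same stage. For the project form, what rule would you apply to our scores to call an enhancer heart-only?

An E11.5 embryo is fixed, soaked in X-gal and photographed intact. Its heart bulges forward under a thin wall, so blue staining there is easy to see. The lung buds lie behind the heart, the stomach is tucked behind the liver, and the forelimbs and body wall cover much of the side view. The liver is dense and full of blood, and substrate reaches deep tissue less readily. An element active in both heart and lung or stomach could therefore look heart-only in all three photographs, especially if the heart is intensely blue.

Those images then reach two scorers, who both see a blue heart and both leave the hidden organs unticked. Because they agree, the embryo is never sectioned. Blinding cannot recover what the camera missed. Targeting H11 and using five embryos deal well with position effects and sporadic staining, and the controls reveal background, but none of these exposes concealed enhancer activity.

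The element next becomes a marker in ATAC-seq of precisely the organs that were hardest to see. If it is active in lung, the lung's own cells will supply reads, and a clean dissection will appear contaminated with heart. Choosing the strongest elements gives no protection against this. Even a truly negative reporter leaves some risk, because the native sequence can be accessible without driving transcription, so the eventual carry-over figures are best read as upper estimates.

I would therefore not call anything heart-only from the image scores alone. On the form, define a provisional candidate as one with heart staining in at least four of five transgenic embryos, or 80% if there are more, and no reproducible staining elsewhere beyond the controls. Then require direct inspection of stomach, liver and lung in three embryos per candidate, whether or not the scorers agreed, using cryosections stained after cutting so that substrate access is assured. Reserve embryos for this at collection. Reject any element with staining above control in those organs, and take the eight strongest that remain, accepting fewer if fewer pass.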